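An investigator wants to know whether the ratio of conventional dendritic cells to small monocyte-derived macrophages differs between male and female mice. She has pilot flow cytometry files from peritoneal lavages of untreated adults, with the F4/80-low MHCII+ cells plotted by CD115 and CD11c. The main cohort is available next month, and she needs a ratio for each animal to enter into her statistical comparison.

The usual calculation divides CD115− CD11c+ cells by all CD115+ cells, which wrongly puts some dendritic cells in the denominator. The CD115+ CD11c+ population contains both macrophages and apparent dendritic cells, and adding CD64 or CD206 does not untangle it.

Write M for the CD115+ CD11c− count, C for the CD115− CD11c+ count and D for the double positives. Because intracellular RELMα marks the monocyte-derived part of D, a RELMα+ fraction p contributes pD macrophages, leaving (1 − p)D dendritic cells. The ratio follows directly.

R = [C + (1 − p)D] / (M + pD).

The usual C/(M + D) has too small a numerator and too large a denominator. If D or p varies with sex, that bias can create or conceal a difference.

For the main cohort, stain surfaces cold, fix, permeabilize and stain RELMα. Obtain each mouse's p against a matched fluorescence-minus-one control, then compare R between sexes. The pilot files provide only bounds, at p = 0 and p = 1.

Support for these identities is limited, so check an important difference by testing CCR2 or Flt3L dependence.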